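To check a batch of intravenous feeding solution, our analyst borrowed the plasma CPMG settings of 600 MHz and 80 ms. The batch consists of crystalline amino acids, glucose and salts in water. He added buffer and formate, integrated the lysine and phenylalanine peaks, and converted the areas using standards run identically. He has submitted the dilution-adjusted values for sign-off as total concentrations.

His calculation is appropriate. CPMG concentrations read low in samples such as intact plasma, where rapid binding to protein both weakens and broadens metabolite peaks. Estimating totals then requires a multiplier based on excess linewidth.

This solution contains only amino acids, glucose and salts, so it has no protein to hide any signal. Borrowing the plasma settings does not change that, and the identically acquired standards already account for ordinary relaxation losses. Sample area divided by standard area, multiplied by standard concentration and dilution, gives the total. The values can be signed off after routine checks.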